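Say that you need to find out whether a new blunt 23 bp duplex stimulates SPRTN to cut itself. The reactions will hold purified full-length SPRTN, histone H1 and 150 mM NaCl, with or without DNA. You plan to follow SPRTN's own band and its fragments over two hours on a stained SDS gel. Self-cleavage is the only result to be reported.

The band being scored belongs to SPRTN. A dye on H1's C-terminus is useful when asking whether DNA activates H1 cleavage, where a 2 kDa clip might be overlooked. Self-cleavage is scored separately, so your usual gel serves.

1. Sample both reactions from time zero, to give each a baseline.
2. Load equal amounts and stain as usual, so that lanes are comparable.
3. Measure full-length SPRTN and its fragments, since these report self-cutting.
4. Report stimulation if the enzyme breaks down faster with the duplex than without it.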